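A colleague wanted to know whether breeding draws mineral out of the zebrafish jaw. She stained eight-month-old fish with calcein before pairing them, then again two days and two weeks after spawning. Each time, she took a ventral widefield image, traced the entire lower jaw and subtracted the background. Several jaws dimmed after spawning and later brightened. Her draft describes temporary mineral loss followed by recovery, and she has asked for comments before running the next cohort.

The draft's conclusion does not yet follow, because skin turnover can produce the same pattern. Her outline contains breeding tubercles, keratinized epidermal spikes arranged in a disc and a row on each side. Their dead cap cells are leaky and fill with calcein. Caps are shed particularly after spawning, so a patch can go dark within a day and stain again only 7–14 days later. Subtracting a background or baseline cannot remove a contribution that changes like this.

For the next cohort, she should proceed as follows.

1. Mount each anesthetized fish ventral side up. Map tubercles in both sexes at every session, using reflected light, fluorescence and an additional side view.
2. Before and after staining, take confocal stacks from the skin into the dentary. Keep settings fixed, set the pinhole near one Airy unit, and locate the surface with a reflection channel.
3. Separate the superficial hollow cones from deeper bone in orthogonal views. Redraw the boundary in every stack, since skin thickness varies and brightness does not identify bone.
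4. Mask the epidermis before projecting. This is the decisive step, because projection merges the layers.
5. Select bone by anatomical landmarks, preferably away from tubercles, which may shade it.
6. Compute F = (mean bone − mean background) / mean fluorescent reference. Uptake is poststaining F minus prestaining F.
7. Log spawning and measure the caps separately. Recheck bone values that follow them, fall suddenly on one side, or rebound within two weeks.

She can reanalyze her existing images if the tubercles can be located. She should exclude every site they occupied on any date, plus the surrounding glow, and sample background elsewhere.

How much jaw fluorescence comes from caps has not been established, and these corrections rest on anatomy. She should compare masked and unmasked pilot values, locate the dye in endpoint cryosections, and confirm any mineral loss by micro-CT or histology.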